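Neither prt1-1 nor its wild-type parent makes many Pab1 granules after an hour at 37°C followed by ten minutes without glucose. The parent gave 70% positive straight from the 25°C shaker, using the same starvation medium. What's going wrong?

My best bet is the 37°C preincubation, since the parent fails too and the medium works. An hour at 37°C can itself suppress starvation granules, possibly by inducing chaperones such as Hsp70 and Hsp104, which promote granule disassembly. Try 10 minutes in glucose medium prewarmed to 37°C instead, as prt1-1 shuts down initiation within minutes. Don't compensate by starving longer, because granules form within about 10 minutes and can start resolving by 30.

Next I'd suspect handling. If you also wash and starve at 37°C, that adds heat exposure, and granules may form on a different schedule. The extra hour of growth could also matter if the culture was already dense. Harvest at an OD600 of 0.4 to 0.6 and wash twice, quickly, to avoid glucose carryover.

To separate these, split one parent culture and give it 0, 10, 20, 30 or 60 minutes at 37°C, since it's uncertain how soon suppression begins. Starve half of each at 25°C and half at 37°C, then image at 10, 20 and 30 minutes. Failure after the long shift at both temperatures points to the preincubation, while failure only in warm starvation medium implicates the assay temperature. Take a shift that keeps the parent near its unshifted response back to prt1-1, including a shifted sample washed with glucose.

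If even a short shift suppresses the parent, or fails to inactivate the mutant, try an hour at a semi-permissive 33°C. Confirm the mutant's initiation block by polysome profile in glucose. Failing that, auxin depletion of Prt1 avoids heat altogether.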